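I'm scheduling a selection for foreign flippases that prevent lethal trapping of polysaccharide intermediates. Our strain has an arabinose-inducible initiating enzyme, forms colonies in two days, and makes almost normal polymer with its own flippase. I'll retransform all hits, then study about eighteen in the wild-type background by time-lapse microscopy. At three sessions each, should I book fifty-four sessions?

Chromosomal suppressors would be most people's concern, but retransformation deals with those.

Your booking rests on survival in one setting certifying function in another. When an outcome needs only a little activity, badly impaired parts pass. In worms, some mutant nuclear lamins wash out in detergent normally yet fail to redistribute within the nucleus, possibly because partial phosphorylation suffices only for the easier task.

Your selection may be the easier task, with hits barely clearing it. Whatever the mechanism, variants selected with inducible initiation often fail under native control. Almost normal polymer from an efficient flippase doesn't mean that a weak one faces almost the same burden. Most of your sessions could have nothing to film.

Schedule a transfer test first. In a strain with native initiation, put all eighteen separately at the native flippase locus while inducing a backup native flippase. Plate dilutions with and without inducer, scoring colony number and size. Delete the backup from those that pass, confirm that they make polymer, and book three sessions for each that remains.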